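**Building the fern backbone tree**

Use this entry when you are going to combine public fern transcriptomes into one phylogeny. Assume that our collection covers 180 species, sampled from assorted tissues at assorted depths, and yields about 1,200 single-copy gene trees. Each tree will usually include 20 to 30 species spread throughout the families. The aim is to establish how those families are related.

1. Count absences per gene, because roughly 80% or more, scattered as here, changes the method. Hybrid weighted ASTRAL leads ASTRAL-III in simulations at 20–60% missing, yet loses at 80% for undetermined reasons.
2. Run Asteroid, unweighted ASTER and ASTRAL-III together, since ASTRAL-III can overlook good splits in the thinnest datasets.
3. If they differ, rerun ASTRAL-III with Asteroid's splits included. Adopt the rerun if the quartet score climbs, as that reveals an overly narrow search.
4. Report shared clades, and mark those still contested as uncertain.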